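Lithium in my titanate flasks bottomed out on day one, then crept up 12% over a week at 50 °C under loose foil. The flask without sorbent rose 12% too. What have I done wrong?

Almost certainly, water escaped under the foil. The sorbent-free flask rose equally, so your titanate doesn't appear to be releasing lithium. Losing about 11% of the water would explain both.

- To rescue this run, multiply each concentration by the control's starting value divided by its value at that time. Your curve should flatten after day one.
- To confirm, check the remaining volumes, allowing for samples taken. If nothing is missing, rerun early and late samples together to check for instrument drift.
- Next time, use screw-capped polypropylene bottles. Weigh them before and after each sampling, and replace any loss between samplings with deionised water.

Swirl any condensation back in before opening, and add a few points in the first eight hours to catch the uptake.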